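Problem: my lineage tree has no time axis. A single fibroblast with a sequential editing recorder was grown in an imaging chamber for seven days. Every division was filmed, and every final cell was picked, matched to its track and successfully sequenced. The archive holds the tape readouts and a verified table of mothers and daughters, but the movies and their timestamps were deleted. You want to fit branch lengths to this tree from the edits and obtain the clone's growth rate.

Keep the tree fixed and date it with the editing model, as you intended.

Dating a fixed tree is risky when its branching order was guessed by clustering the tapes, as with UPGMA. An ancestor can hold only the leading edits that all its descendants share, so a wrongly placed cell strips edits from the ancestors above it. This probably pushes divisions too early, and inferred growth can more than double. Such trees call for joint inference of topology and times, or simple rescaling. Your branching order was observed and verified, however, so there are no clustering mistakes for the dates to absorb.

1. Convert the mother-daughter table into a rooted tree. Prune lineages that died, and match each remaining tip to its tape readout.
2. Load the tree and tapes into a sequential editing model, such as SciPhy in BEAST 2. Allow each tape its own editing rate, and allow unequal insertion probabilities.
3. Fix the origin at seven days. Turn off moves that change the topology, and keep those that change node times.
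4. Use a birth-death-sampling tree prior. Every surviving cell is in the tree, so set the sampling fraction to one. Counted fractions are questionable when capture or filtering may have favored some cells, but you lost none that way.
5. Run independent chains, discard the burn-in, and confirm that they mix well and agree.
6. For each posterior sample, calculate r = birth rate − death rate. Report the median and 95% interval, which may be wide for a small clone.
7. Compare exp(7r) with the final cell count, and ln(2)/r with the usual doubling time of these fibroblasts. Expect only rough agreement, since small clones vary by chance.

If either comparison is far off, look for tapes that filled early or an editing rate that changed during the week. Both can impair dating even on a correct tree.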